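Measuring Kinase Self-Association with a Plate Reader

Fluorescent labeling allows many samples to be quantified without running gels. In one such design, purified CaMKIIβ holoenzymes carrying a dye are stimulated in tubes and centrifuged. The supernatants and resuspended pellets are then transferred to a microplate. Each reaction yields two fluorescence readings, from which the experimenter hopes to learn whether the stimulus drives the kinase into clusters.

However sensitive the reader, a cluster that fails to sediment is counted as soluble. A microcentrifuge at 16,000 × g collects CaMKIIα clusters but misses most of those formed by β, whose longer linkers may yield smaller or looser assemblies. Work with β therefore calls for 100,000 × g. The free kinase that also comes down is a measurable background, whereas uncollected clusters cannot be restored by calculation.

1. Centrifuge the labeled stock at 100,000 × g for 45 min at 4 °C and retain the supernatant. Gentler clearing can leave aggregates that later contaminate the pellets.
2. Stimulate 0.5 µM kinase for 5 min at room temperature in low-salt buffer, pH 6.4, containing 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2.
3. Prepare unstimulated samples at pH 7.4 with EGTA, leaving out calcium, calmodulin and ADP.
4. Centrifuge equal volumes at 100,000 × g for 30 min at 4 °C.
5. Bring all fractions to the same volume, buffer and pH, since these can affect fluorescence. From the blank-corrected pellet (P) and supernatant (S) readings, calculate P/(P + S). Report the stimulated value, the unstimulated value and their ratio.
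6. When comparing isoforms or variants, process a second set at 16,000 × g, including α as a positive control.

An increase at both forces indicates large clusters, while one confined to the higher force suggests smaller or less dense ones. Success with α at low speed does not validate that speed for β, which responds more weakly even in the ultracentrifuge.

These settings are workable but have not been optimized, and cluster size is only inferred. If unstimulated kinase mostly sediments, examine the stock and try a shorter run. Check an unlabeled sample by gel to confirm that the dye does not alter pelleting.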